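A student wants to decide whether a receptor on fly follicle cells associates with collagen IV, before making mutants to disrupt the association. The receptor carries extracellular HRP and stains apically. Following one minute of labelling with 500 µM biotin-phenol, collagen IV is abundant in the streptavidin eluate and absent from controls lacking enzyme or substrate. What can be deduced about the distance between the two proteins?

Biotin deposition depends on both radical arrival and available reactive residues. Excess radicals probably saturate nearby targets and travel onward, so residue-rich matrix micrometres away can become the brightest structure. Removing enzyme or substrate abolishes near and distant deposition alike. Collagen recovery therefore establishes no proximity.

It follows that radical production must fall until deposition tracks the receptor. Dilute substrate stepwise towards 10 µM, or quench earlier, until imaged biotin and receptor peaks coincide. Because available targets differ, recalibrate for every compartment and preparation. Then repeat the pulldown before designing mutants.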